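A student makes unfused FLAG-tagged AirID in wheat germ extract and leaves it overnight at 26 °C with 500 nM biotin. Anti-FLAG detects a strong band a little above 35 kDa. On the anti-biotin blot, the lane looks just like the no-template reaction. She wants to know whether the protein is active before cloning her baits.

A biotin band requires both catalysis and an accessible lysine to receive the label. An enzyme-only test makes one protein supply both, so a blank cannot tell you which failed. BioID and TurboID do label themselves. Active unfused AirID shows no detectable band, possibly for lack of accessible lysines, although its bait fusions can become labelled.

It follows that she must supply a known recipient. She should incubate AirID with biotin, ATP and an AviTag protein of a different size, alongside a no-enzyme control. Enzyme-dependent signal at the substrate's size establishes catalysis.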